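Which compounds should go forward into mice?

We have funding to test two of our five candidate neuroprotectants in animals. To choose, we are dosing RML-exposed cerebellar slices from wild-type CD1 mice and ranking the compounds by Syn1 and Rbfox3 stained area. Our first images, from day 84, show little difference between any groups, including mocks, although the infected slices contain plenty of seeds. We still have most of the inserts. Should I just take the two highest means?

Best answer: Wait, because that ranking would mostly reflect noise. Your infected controls have not yet lost anything that a compound could save. Wild-type slices can progress at about the speed of the intact mouse, with prion load topping out near week 11 and neuronal and synaptic loss emerging some nine weeks afterwards. Abundant seeds on day 84 are entirely compatible with normal staining.

Carry on dosing through day 168, which good cultures can tolerate. That takes another 36 mL of medium per insert at three 1 mL changes weekly. Spend most of your remaining slices on days 140 and 168, and commit now to ranking on day 168.

Average three granule-layer fields per slice. First establish that untreated infected slices are clearly below age-matched mocks. Then calculate each compound's protected fraction as (treated − untreated)/(mock − untreated), and rank with uncertainty intervals. If the controls never separate, the screen is inconclusive and eliminates no candidate.

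Support for the exact onset is slim, so let your own controls confirm it before committing animals.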